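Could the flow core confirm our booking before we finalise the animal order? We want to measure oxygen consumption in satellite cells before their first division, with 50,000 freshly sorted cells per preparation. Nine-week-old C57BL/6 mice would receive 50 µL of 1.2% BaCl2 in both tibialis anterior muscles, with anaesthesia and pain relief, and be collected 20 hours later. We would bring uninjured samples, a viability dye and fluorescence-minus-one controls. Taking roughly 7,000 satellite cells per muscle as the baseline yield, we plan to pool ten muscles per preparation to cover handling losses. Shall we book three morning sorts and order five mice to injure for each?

Ten muscles at 7,000 cells each gives 70,000, so you need to retain about 71% to reach 50,000. That could be workable if the baseline applies, but I take it to describe uninjured muscle, and you will be sorting from muscle that is largely necrotic.

Twenty hours is a sensible time for catching cells before their first division, so I am not worried about that. It also means that proliferation has had no chance to replace any losses. Barium chloride is often described as destroying fibres while sparing satellite cells, but sparing enough for regeneration is different from preserving the starting number. I would expect a substantial fraction to die or become unrecoverable in the damaged tissue during that first day. If recovery halves, which I consider plausible, you have 35,000 cells before any further handling loss.

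The sort itself also gets harder. Neutrophils, monocytes and debris will make your cells much rarer among the events, and activation can shift their scatter and surface staining. The viability dye and fluorescence-minus-one controls will help you draw honest gates, but cannot restore missing cells. The uninjured samples could look reassuringly normal while the injured pools fall short. Nor can you simply wait for numbers to rebound, because you would then be measuring cells that have divided.

I think five mice per preparation is likely to be too few, although I cannot give the shortfall precisely, so I would not confirm the three sorts or the full order yet. Book one pilot with two or three mice injured exactly as planned, and count the viable cells per muscle after sorting and washing. Then set the order and sort length from that yield, allowing in your budget for roughly ten or more mice per preparation.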